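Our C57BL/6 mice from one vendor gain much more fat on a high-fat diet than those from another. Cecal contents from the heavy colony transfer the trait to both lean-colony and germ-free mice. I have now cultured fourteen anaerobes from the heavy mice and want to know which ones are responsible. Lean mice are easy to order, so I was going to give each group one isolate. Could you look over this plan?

That screen could wrongly clear the responsible organism. Cecal contents brought a whole community, whereas one isolate may need partners that both lean and germ-free mice lack.

Use heavy-colony mice as recipients. Find an antibiotic that abolishes their excess fat gain while sparing part of the community, and confirm that suppression lasts through the assay after withdrawal. Stop the drug, gavage one isolate per group, and then start the diet. Include untreated and antibiotic-only heavy-colony mice, both given saline. A hit raises fat gain from the antibiotic-only baseline toward the untreated level.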